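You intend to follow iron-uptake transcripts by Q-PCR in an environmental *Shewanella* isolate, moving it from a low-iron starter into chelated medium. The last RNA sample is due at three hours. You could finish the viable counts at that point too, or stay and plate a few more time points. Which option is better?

Keep plating. Counts record recovery on agar, so they cannot certify RNA, and counts that end at harvest cannot reveal a decline just after it. In some heme- and iron-starved *Haemophilus influenzae* strains, RNA yields are already erratic at peak counts, before a sometimes modest fall. For *Shewanella* this is only a risk, and the *Haemophilus* remedy of extra starter heme may not apply. Plate every 30 minutes until at least 40 minutes past harvest. If counts drop at all, check the earlier yields, spike-in recovery and replicate transcript agreement before keeping or rejecting those samples.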